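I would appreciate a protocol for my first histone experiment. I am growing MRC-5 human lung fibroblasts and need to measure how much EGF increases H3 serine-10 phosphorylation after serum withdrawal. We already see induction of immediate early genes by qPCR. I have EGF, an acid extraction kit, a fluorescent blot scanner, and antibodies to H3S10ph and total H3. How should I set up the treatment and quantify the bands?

The most important step is to order an antibody against the combined H3K9me2S10ph epitope. When starved fibroblasts receive EGF, the measurable gain in phosphorylation is on H3 that also carries two methyl groups at lysine 9. Many S10ph antibodies cannot see that form, so your present reagents could give a false negative.

1. **Test specificity.** Apply 0.5 and 1 µg spots of unmodified, K9me2, S10ph and K9me2S10ph tail peptides to nitrocellulose. Add phosphorylated K9me3 and acetylated peptides if you can. Test both phospho-antibodies, and accept the new one only if it binds its target alone. A phosphatase control will not reveal interference from methylation.
2. **Quiet the cells.** Withdraw serum for roughly 24 hours and verify that treated and control dishes have the same cell cycle distribution. Mitotic cells contain plenty of the dual mark.
3. **Stimulate.** Give 750 pM EGF or vehicle and harvest at 30 minutes. Be punctual, because the signal fades afterward.
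4. **Run three blots.** Probe your extracts for the dual mark, conventional H3S10ph and total H3. Use BSA for blocking, and titrate the load for each antibody, since the dual mark is scarce. Do not look for a drop in H3K9me2, whose pool is far too large to shift visibly.
5. **Quantify.** Calculate R = mark / total H3, then fold change = R / mean vehicle R. Plot the marks separately, because different antibodies have different scales.
6. **Replicate.** Use the scatter in a pilot to choose the number of independent cultures. You may need ten or more per condition.
7. **Confirm the pathway.** The increase should disappear after MSK2 knockdown or a two-hour pretreatment with 5 µM SB747651A, but survive MSK1 knockdown. Mass spectrometry can resolve the modification combinations if doubt remains.

The direct evidence is narrow and other groups' findings vary, so check both marks at a few times in your own MRC-5 stock before deciding which responds. These blots also average over the genome and can miss increases at the promoters of your induced genes.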